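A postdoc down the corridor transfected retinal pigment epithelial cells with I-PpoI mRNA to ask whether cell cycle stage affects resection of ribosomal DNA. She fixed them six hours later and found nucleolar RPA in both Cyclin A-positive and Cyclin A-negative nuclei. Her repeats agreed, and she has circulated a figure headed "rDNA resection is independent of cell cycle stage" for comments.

The figure shows only that both groups can accumulate RPA within six hours. G1 cells begin catching up at around four hours, possibly because breaks persist under continued cutting, and this can erase an earlier S/G2 preference. Every repeat shares that bias.

She should sample at 0, 1, 2, 4 and 6 hours, verify equivalent early γH2AX, and graph the share of damaged cells with RPA for each group. The heading should rest on hours one and two. If G1 lags there, prompt resection is stage dependent, and the late G1 response needs a separate description.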